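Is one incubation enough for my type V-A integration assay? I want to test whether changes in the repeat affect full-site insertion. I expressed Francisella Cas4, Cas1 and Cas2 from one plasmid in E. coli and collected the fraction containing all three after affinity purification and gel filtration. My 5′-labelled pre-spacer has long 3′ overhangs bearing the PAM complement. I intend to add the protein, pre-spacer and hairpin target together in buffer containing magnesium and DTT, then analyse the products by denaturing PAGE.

Best answer: Yes, go ahead with one incubation. The time to worry about order is when these proteins have been purified separately and the pre-spacer still needs trimming. Added Cas1 can then turn off the Cas4 nuclease, so combining everything gives no detectable integration. People working from individual stocks need to give micromolar Cas4 a period alone with the DNA.

Your three proteins were made in the same cells and purified together. That kind of preparation can integrate untrimmed pre-spacers, so you have no reason to pull it apart or introduce a pretreatment. Extra free Cas4 would only add a risk of degrading your substrate.

Combine the complex with about 10 nM pre-spacer and 150 nM hairpin, keeping 10 mM MgCl₂ and 1 mM DTT in the buffer. Start with 30 minutes at 30 °C, and stop with EDTA and proteinase K. Use the same protein batch and concentration for every repeat variant, include the unchanged repeat and a no-protein lane, and compare the half-site and full-site bands as you planned.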